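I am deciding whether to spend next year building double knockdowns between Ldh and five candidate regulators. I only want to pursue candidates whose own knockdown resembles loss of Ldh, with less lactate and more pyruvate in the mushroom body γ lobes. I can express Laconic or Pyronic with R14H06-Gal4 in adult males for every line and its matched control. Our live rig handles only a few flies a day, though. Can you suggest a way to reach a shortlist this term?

Your shortlist depends only on how each genotype differs from its control, with no need for a time course or an absolute concentration. That frees you from the live rig. Laconic and Pyronic are usually imaged live for fear that fixation erases such differences, but in adult male mushroom bodies both still report them after brief cold fixation.

1. Prepare each candidate and its background-matched control with each sensor. Include Ldh knockdown as the pattern to match.
2. Dissect in PBS, fix in ice-cold 4% paraformaldehyde for 30 to 45 minutes, and mount for imaging that day. Choose one fixation time and process each candidate beside its control. Take the most care here, because unequal handling could put the wrong gene on your list.
3. Excite at 458 nm, and simultaneously record the donor at 480–500 nm, the acceptor at 525–545 nm and autofluorescence at 595–615 nm.
4. Use linear unmixing to correct for background and autofluorescence.
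5. Average YFP/CFP over each γ and α lobe in a single 1 μm slice through its widest part, and compare each knockdown with its control.

Binding lowers FRET in both sensors, so a higher YFP/CFP means less metabolite. If your software exports CFP/YFP, the reading reverses and you would select the opposite phenotype. Ldh knockdown gives a higher Laconic ratio and a lower Pyronic ratio in γ lobes, with no detectable shift in the Ldh-poor α lobes. A uniform optical artifact would not give opposite shifts confined to one compartment.

Describe the hits as relative differences in fixed tissue. The lactate involved may be a resting pool or may form during dissection and early fixation, so a later claim about resting levels would need living flies. For this decision, screen all five candidates in fixed brains and build double knockdowns with those that reproduce the Ldh pattern.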